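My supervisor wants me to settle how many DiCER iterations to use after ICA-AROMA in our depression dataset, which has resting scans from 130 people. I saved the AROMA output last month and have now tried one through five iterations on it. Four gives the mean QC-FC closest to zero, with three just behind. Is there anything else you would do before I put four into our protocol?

Yes, I would find out whether four still wins with fresh decompositions. All five scores descend from one randomly initialized ICA per person. That randomness persists at group level, and DiCER can enlarge it, moving signed mean QC-FC by something like 0.1 in samples of your size. This estimate rests on limited evidence, so measure it in your data.

Generate about ten AROMA versions of the dataset from identical inputs, noting the distinct seeds and checking that the components really change. For every version, recompute tissue regression, DiCER at one to five iterations, filtering and connectivity. Keep the versions separate when calculating signed mean and median absolute QC-FC.

For each iteration count, show the average and extremes across versions. Add versions until s/√K, their standard deviation divided by the square root of their number, is small relative to the differences between settings. If three sits within the range for four, state that their order varies by run. Before choosing, also inspect distance dependence and retained signal in each version, since extra iterations can worsen both.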